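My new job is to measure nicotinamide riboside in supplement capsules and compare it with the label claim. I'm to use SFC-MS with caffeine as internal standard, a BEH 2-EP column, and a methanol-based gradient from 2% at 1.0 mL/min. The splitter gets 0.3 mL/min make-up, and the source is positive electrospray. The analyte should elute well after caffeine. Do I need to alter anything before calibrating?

I remember that caffeine's MS areas scatter by about 15% from a 2% start, even with make-up running, but that happens on Torus Diol and 2-PIC. My column is BEH 2-EP, where the same start gives precise areas, so I have no reason to raise it.

I'll add equal caffeine to calibrators and capsule extracts, run my ordinary suitability injections, and fit area ratio against concentration. Correcting for extraction volume and dilution will give the amount per capsule. I'm keeping the 2% start and going ahead.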